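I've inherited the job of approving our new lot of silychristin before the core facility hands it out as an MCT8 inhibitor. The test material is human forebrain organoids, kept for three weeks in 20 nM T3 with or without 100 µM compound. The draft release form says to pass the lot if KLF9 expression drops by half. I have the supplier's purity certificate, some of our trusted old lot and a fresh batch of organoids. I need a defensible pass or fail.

That form could make me reject a perfectly good bottle. Prolonged silychristin with T3 can push KLF9 higher than T3 does by itself. I can't simply reverse the criterion either, because a deiodinase inhibitor also raises it.

I'll base release on hormone disappearance. Both lots will run with T3, alongside vehicle, T3 only, T3 plus 30 µM iopanoic acid, and tissue-free T3 wells. Inhibitors get a 24-hour head start. At three weeks, I'll take medium 72 hours after a full replacement and compute depletion as 1 − (T3 with tissue / T3 without tissue).

The old lot must clearly reduce depletion, perhaps by half, and the new lot should match it without shrinking organoids or increasing apoptosis. I'll also request 3,3′-T2 and 3′-T1 by LC-MS/MS. Both lots should leave T2 / (T2 + T1) roughly unchanged, while iopanoic acid should drive it towards one.

This approach has little independent validation, so our numerical release limits must come from pilots in our own line.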